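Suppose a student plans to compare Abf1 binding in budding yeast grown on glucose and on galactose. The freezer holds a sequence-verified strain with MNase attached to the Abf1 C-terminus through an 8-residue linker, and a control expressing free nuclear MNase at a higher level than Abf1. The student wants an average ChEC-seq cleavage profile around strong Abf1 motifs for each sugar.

Use the Abf1 strain as it is, and run it alongside the free MNase control.

Question 1. When does an 8-residue linker cause trouble, and does that apply here?

Practical experience with Rap1 is that a C-terminal fusion this short gives no detectable cleavage, and untested factors need a cutting check before one is adopted. This protein is Abf1, however, whose pattern is essentially the same with 8 or 33 residues. No rebuilding or extra check is needed.

Question 2. How should the samples be collected?

Permeabilise with 0.1% digitonin for 5 minutes at 30°C, add calcium chloride to 2 mM, and stop aliquots over a short time course. Use about 30–40 seconds for strong sites, because signal over background falls later. Sequence the small fragments.

Question 3. How are the profiles calculated?

Multiply fragment-end counts at each base by genome size divided by mapped fragments. Subtract the equally normalised control grown on the same sugar. Average over 100 bp windows centred on oriented Abf1 motifs, and compare the glucose and galactose profiles.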